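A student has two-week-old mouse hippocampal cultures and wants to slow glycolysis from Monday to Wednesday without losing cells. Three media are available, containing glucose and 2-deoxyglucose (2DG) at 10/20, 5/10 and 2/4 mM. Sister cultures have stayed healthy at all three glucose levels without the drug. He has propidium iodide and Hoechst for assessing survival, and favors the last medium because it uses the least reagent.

Question 1. Which medium is likeliest to spare the neurons?

Answer. The 10/20 mM medium is. At this ratio, death tends to climb as glucose drops, despite the smaller inhibitor dose.

Question 2. Why are the sister cultures misleading?

Answer. Glucose that sustains neurons alone can become insufficient when 2DG competes with it.

Question 3. How should he decide, given that thresholds are uncertain?

Answer. He should test all three against equal-glucose controls with mannitol replacing 2DG, dividing propidium iodide-positive by Hoechst-positive nuclei across independent preparations. He should choose one without excess death, then verify inhibition.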